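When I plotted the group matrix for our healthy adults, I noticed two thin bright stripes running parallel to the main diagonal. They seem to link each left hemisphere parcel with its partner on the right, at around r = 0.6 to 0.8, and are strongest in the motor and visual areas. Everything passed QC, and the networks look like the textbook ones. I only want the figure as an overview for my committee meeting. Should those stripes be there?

Yes, they should be there. They reflect homotopic connectivity, the correlation between matching regions in the two hemispheres, which is one of the most reliable features of resting-state data. Values of 0.6 to 0.8 are normal for parcel averages in healthy adults, and it is typical for motor and visual areas to be strongest, with association areas somewhat weaker.

They appear as stripes because of the parcel order. When an atlas lists all the left hemisphere parcels and then the right ones in a similar sequence, each parcel's partner sits about half the matrix away, so those pairs form a line parallel to the diagonal. You see two because the matrix is symmetric, and each is the mirror image of the other.

For the committee, I'd keep the figure as it is, label the left and right hemisphere blocks, and mark the networks along the axes. Use a diverging colour scale centred on zero, with limits of about minus 0.8 to 0.8, and grey out the main diagonal. A caption such as "Off-diagonal stripes show the expected strong connectivity between corresponding left and right regions" will answer the question before anyone asks it.

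If you'd rather draw attention to the networks, sort the rows and columns by network first and hemisphere second. The homotopic pairs will then fall mostly inside the network blocks along the diagonal. That is purely a presentation choice, and there is nothing to correct or rerun.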